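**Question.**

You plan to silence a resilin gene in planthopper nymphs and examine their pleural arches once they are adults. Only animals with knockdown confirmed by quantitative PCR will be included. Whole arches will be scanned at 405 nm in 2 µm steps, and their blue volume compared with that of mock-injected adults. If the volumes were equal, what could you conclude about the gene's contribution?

**Model answer.** Failed silencing would be the usual objection, but every animal's knockdown is verified. The weakness is that a signal from intact, mixed material stands in for one component. When something else registers at the same wavelength, the target can dwindle while the reading stays high. Mutant bacterial spores almost devoid of dipicolinic acid can look normal in an ultraviolet assay, because other material absorbs in its place.

Here chitinous cuticle supplies blue light however little resilin remains. Equal volumes could therefore conceal a real loss, and the gene might be wrongly dismissed.

Confocal autofluorescence cannot adequately distinguish these materials, so the resilin must be stained. Photograph both groups under wide-field ultraviolet, then incubate overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Record the dye with 488 nm excitation and 520–580 nm emission, and cuticle with 405 nm and 410–465 nm. Check the staining against the photographs, and compare volumes from the dye channel.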